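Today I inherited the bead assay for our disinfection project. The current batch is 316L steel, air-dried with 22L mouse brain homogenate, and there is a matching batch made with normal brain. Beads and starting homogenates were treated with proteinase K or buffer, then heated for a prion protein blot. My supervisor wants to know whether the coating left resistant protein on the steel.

My instinct is to look for smaller bands, but protein digested on steel can persist more faintly at its original size. Calling that failed digestion could discard a true positive. Instead I need three things: both bead batches show clear signal undigested, the enzyme wipes out normal beads and normal homogenate, and 22L homogenate shifts down. Given those, whatever prion protein remains on the 22L beads is resistant, even if it has not moved. This behavior is not established across strains, so I will record which pattern our own beads give.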